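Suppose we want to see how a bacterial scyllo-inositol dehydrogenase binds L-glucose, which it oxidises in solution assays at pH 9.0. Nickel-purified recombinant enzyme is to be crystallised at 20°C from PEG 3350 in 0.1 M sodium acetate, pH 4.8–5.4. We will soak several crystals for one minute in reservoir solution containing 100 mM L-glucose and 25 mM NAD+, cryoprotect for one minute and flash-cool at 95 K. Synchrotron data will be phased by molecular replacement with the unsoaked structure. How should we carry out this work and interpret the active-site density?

Let's start with what the map reports: electron density averaged over the active sites at the moment of cooling. It cannot tell us what we added, and we are giving an active enzyme both its substrates for up to two minutes.

Will the acid stop it? Going from pH 9 to 5 should slow oxidation and make the equilibrium less favourable, but each site only needs to react once. As a rough illustration, a rate of one per second reduced a hundredfold still gives about one turnover during handling. The fall could be larger, but 100 mM sugar and 25 mM NAD+ push the reaction forward, and the enzyme can stabilise bound product. Acidity also slows hydrolysis of that product, L-glucono-1,5-lactone. So substantial conversion is plausible, and the lactone would look very like our sugar.

Could we see density with no sugar bound at all? Acetate, waters or a polyol cryoprotectant could fill the pocket, especially if the sugar washes out. We should keep the ligands in the cryoprotectant and collect a matched soak without sugar. A complete ring with its hydroxymethyl arm would be hard to explain by those impostors.

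We can therefore run the soak, but should expect lactone with NADH, possibly mixed with substrate, and avoid assuming an L-glucose complex. After molecular replacement, we inspect difference maps before building any ligand, then refine both candidates. Glucose has a tetrahedral C1 with an out-of-plane hydroxyl, whereas the lactone has C1, O1, O5 and C2 coplanar. At around 2 Å or worse, restraints may decide that geometry for us, so we check for NADH near 340 nm in crystals before X-ray exposure. To capture L-glucose itself, we soak with NADH in place of NAD+, exchanging any co-purified cofactor, or use an inactive mutant.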